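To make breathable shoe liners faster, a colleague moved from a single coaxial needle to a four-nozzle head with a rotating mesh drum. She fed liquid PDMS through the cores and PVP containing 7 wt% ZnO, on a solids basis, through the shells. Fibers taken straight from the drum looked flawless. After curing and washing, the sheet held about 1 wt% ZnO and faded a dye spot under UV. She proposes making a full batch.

Hold the batch until the washed sheet has been imaged and tested for airflow, because it may be a nearly airtight film. The new equipment still puts ZnO against uncured silicone. The shell keeps fresh fibers looking sound even if they will merge on washing. Low residual ZnO offers no protection, and a film can fade dye too. Why the fibers merge remains uncertain.

For the next run, leave ZnO out of all four feeds. Collect on mesh at 100 °C, cure there for 24 hours, and give three ethanol rinses. Only then immerse the supported sheet in ZnO in isopropanol at 0.1–0.35 mg/mL, offering 4–14% of its mass. Volume is particle mass over concentration, so a 500 mg sheet at 10% takes 250 mL at 0.2 mg/mL. Apply 365 nm light at 5 mW/cm² for two hours, rinse and dry.

Compare fusion and airflow with several plain sheets first. Then keep the lowest loading that fades dye adequately relative to an irradiated plain sheet.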